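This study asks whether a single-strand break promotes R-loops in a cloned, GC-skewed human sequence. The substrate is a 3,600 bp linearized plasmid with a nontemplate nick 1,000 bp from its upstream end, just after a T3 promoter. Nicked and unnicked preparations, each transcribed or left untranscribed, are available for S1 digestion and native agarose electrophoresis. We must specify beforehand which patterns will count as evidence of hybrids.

The customary criterion would be loss of S1 cleavage after RNase H. Here, the cut strand may fold into hairpins, so RNA removal can expose the template and increase cleavage.

Each preparation will therefore receive neither enzyme, each alone, or both simultaneously, using an S1 dose that barely cuts nicked, untranscribed DNA. We will score a sharp 1,000 bp band plus a smear near 2,400–2,500 bp as positive if they are strong only with nicking, transcription and both enzymes. Because poorly folding flaps may reanneal, their absence will not exclude hybrids.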